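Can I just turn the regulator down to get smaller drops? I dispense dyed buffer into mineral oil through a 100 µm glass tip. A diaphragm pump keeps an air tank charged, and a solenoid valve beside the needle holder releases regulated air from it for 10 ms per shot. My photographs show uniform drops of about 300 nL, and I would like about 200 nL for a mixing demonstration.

A hasty recommendation to use maximum pressure would make your drops larger. That advice belongs to injectors whose pump starts from rest with each pulse, where a weak drive seems to cross the capillary threshold slowly and erratically. Your tank is already charged, so motor spin-up plays no part in the shot.

Go ahead and lower the regulator in small steps, shortening the valve opening if needed. Photograph several drops per setting beside a scale, calculate V = πd³/6, and keep a setting that consistently gives about 200 nL.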